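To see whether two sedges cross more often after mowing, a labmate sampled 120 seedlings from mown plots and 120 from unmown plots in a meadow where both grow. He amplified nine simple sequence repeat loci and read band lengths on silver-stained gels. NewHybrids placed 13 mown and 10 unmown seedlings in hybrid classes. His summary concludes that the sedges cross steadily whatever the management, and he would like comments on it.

The comparison between treatments assumes that some seedlings really are hybrids, and that has yet to be shown. These repeats are microsatellites, and a gel reads only their length, just as a capillary sequencer does. Two species can reach the same length through independent mutations. With around ten loci, NewHybrids may put about one pure plant in ten into a hybrid class, even with high probabilities. Such errors would turn up in both treatments and look like steady crossing.

Begin by measuring that background, since the one-in-ten figure has thin support and will vary with species, loci and cutoff. Collect pure plants of each sedge near the meadow and far away. Use their genotypes to simulate both parents, F1s, F2s and backcrosses, then classify these exactly as the seedlings were classified. The share of simulated parents called hybrids is f, and 240 × f is the count expected without any crossing. Unless 23 exceeds that count by more than its uncertainty, hybridization is unproven.

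Next, see whether the same seedlings keep their labels. Rerun with references included, with them omitted, and on subsets such as each treatment alone, distrusting any call that shifts. Also run Structure at K = 2. It overlooks some true hybrids, so a seedling flagged by NewHybrids alone stays undecided.

Then seek confirmation from thousands of SNPs in the flagged seedlings and references. Look for mixed ancestry and an intermediate position on the principal component that divides the sedges. With populations ordered as distant A, meadow A, meadow B and outgroup, compute D = (ABBA − BABA)/(ABBA + BABA) and assess it by block jackknife. Current local gene flow should make D positive. Equal sharing inside and outside the meadow points to past exchange or none.

Meanwhile, describe the hybrids as putative and draw no conclusions about fertility or weak barriers. An absence of SNP admixture in this shared meadow would support strong isolation.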